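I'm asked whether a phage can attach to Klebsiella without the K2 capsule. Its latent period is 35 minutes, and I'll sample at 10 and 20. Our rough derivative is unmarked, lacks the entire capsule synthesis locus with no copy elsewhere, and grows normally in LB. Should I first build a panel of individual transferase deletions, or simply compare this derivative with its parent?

The usual worry is that progeny will hide adsorption, but both samples come well before the first burst.

What gives me more pause is using a mutant as a zero. A pathway broken at one point can still yield some product, enough for a sensitive assay to find. Rough single-gene mutants, even ΔwcaJ, sometimes retain large polysaccharide that probably catches phage and makes the capsule seem unnecessary. Labs report different outcomes, so with such a strain I would check.

That needs the rest of the machinery to be present, however. With the whole locus gone, this strain cannot assemble K2 polymer at all. Whatever phage binds on it won't be K2 capsule, and smaller deletions would give a less decisive answer.

I'll take the simple comparison, with matched densities, three cultures each and time-matched cell-free tubes. Reproducible adsorption to the derivative will mean that attachment can occur without the K2 capsule.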